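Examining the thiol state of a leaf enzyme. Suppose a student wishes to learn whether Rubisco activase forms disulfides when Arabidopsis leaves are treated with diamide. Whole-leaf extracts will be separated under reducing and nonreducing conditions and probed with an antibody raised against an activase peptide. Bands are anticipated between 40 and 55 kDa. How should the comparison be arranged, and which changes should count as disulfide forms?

Two changes must be told apart. The activase isoforms run at about 43 and 46 kDa, and the larger has a true disulfide form that migrates slightly faster and merges with the reduced band on reduction. Omitting reductant also strengthens a signal near 50 kDa, at the Rubisco large subunit (RbcL). This second change, known on gelatin-blocked PVDF with fluorescent detection, mimics a linked complex but probably reflects nonspecific antibody binding.

The student should divide a reductant-free extract, supplying one portion with 2.1 M 2-mercaptoethanol and the other with an equal volume of water. The portions are run with vacant lanes between them, and the antibody image is laid over a total-protein stain. A band aligned with RbcL is provisionally classed as background.

Its identity is tested with unreduced knockout extract carrying the same amount of RbcL. Unchanged intensity marks an off-target band, complete loss shows dependence on activase, and partial loss may indicate a mixture. The student should score the larger isoform's shift, and count the 50 kDa band only after both its absence from the knockout and independent detection of activase within it.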